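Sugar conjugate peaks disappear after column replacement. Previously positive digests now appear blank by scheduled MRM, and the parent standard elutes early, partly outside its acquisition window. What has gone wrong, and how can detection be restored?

The conjugates are probably eluting before their scheduled windows, since the parent has also moved earlier on the new column.

Inject the standard and a previously positive digest using unscheduled MRM, with any early diversion to waste shortened. Confirm the peaks by ion ratios, then reset each window individually, allowing about a minute either side.

If retention is much lower or still drifting, check the column's phase and dimensions, flush with acetonitrile, and equilibrate with 20 column volumes of fresh starting eluent. Peaks near the void may be suppressed, so reduce the organic content of the starting gradient and sample solvent.

If the conjugates remain absent, prepare a fresh digest and try the old column. Reinject the apparent blanks afterwards, because signals outside the windows were never recorded.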